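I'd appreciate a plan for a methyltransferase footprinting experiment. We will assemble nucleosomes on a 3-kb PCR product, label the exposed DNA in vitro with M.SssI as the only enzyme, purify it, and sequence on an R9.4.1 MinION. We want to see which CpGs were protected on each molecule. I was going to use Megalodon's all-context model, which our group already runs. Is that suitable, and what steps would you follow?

Yes, it is suitable. That model gets into trouble when reads also carry added 6mA: after in vitro labelling with the adenine methyltransferase Hia5, its per-read CpG calls are hardly better than chance. Your only enzyme is M.SssI, which methylates cytosines in CpGs, and a PCR product starts out unmethylated. Your molecules will therefore have no 6mA, and the model performs excellently on DNA of that kind.

Prepare the library without any further amplification, and save the raw signal. Include the normal footprinting controls, namely untreated naked DNA and naked DNA fully methylated with M.SssI. These show your background and whether the reaction went to completion.

Run Megalodon against the amplicon reference with per-read output switched on. Keep full-length reads, extract the cytosine calls at CpGs, and apply your usual confidence thresholds. Then look along each molecule for unmethylated runs of roughly 150 bp between methylated linkers, with CpG spacing setting how sharply you can draw the edges. Go ahead with the pipeline you have.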